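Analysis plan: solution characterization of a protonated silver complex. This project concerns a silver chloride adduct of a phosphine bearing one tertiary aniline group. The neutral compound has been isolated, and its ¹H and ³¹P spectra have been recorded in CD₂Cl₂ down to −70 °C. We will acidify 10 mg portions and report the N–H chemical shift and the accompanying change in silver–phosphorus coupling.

Samples will receive one equivalent of 4 M HCl in dioxane in a dry ice bath and will be transferred cold. The coordinating anion is deliberate, because chloride uptake appears to give a soluble zwitterion with its Ag–P bond intact. Triflic acid is excluded because AgCl precipitation can drive phosphonium formation despite cooling. HBF₄ is excluded by analogy only.

Acquisition will begin at −70 °C. Unresolved ³¹P signals will be remeasured at −60 °C and −50 °C before classification, since breadth alone does not establish metal loss. The provisional ceiling is −50 °C, above which slow decomposition is expected.

A species will count as the target if it shows an N–H correlation by ¹H–¹⁵N HSQC and retains ³¹P splitting under proton decoupling. A decoupled singlet with a proton doublet near 6.6 ppm will count as phosphonium. Splitting size cannot decide, because both couplings may be roughly 480 Hz.

These expectations derive from one ligand, so repeat acquisitions will test stability. The dichloroargentate assignment depends on computed parameters and will be reported as probable.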